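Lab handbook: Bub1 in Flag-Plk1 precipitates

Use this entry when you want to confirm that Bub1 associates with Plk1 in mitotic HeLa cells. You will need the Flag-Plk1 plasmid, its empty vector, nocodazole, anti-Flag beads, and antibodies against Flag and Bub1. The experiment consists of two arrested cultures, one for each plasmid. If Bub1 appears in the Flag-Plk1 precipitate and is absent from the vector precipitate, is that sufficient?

Yes, ordinary co-immunoprecipitation answers this question.

Extra controls become necessary when an inhibitor weakens a band and the loss is read as direct blockade. In mitotically arrested HeLa cells, Allopole takes recovery of phosphorylated Bub1, BubR1 and Cdc25C down by around a third to beyond half, even on Plk1 that resists it. Experience varies between labs, so anyone doing inhibitor work should check compound against vehicle on resistant bait in their own cells, and rest blockade claims on purified components. Here, neither culture receives a Plk1 inhibitor. The claim depends on a specific band being present, and there is no drug-induced loss to interpret.

1. Transfect matched cultures with Flag-Plk1 or empty vector. The vector culture reveals what sticks to the beads without the bait.
2. Arrest both with nocodazole in the same way. Bub1 is phosphorylated for docking during mitosis, so the cultures should be at the same stage.
3. Lyse in cold buffer with protease and phosphatase inhibitors. These protect the proteins and the docking phosphates during handling.
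4. Equalize total protein and save some of each lysate as input. This lets you confirm that Bub1 was available in both samples.
5. Incubate with equal amounts of anti-Flag beads and wash identically. Unequal handling could create a difference that looks specific.
6. Elute, then blot the inputs and precipitates for Flag and Bub1. The Flag signal confirms that the bait was captured, and the Bub1 signal shows whether the partner came with it.
7. Compare the precipitates on one membrane at one exposure, and repeat with fresh cultures. This shows whether the band stands consistently above background.

When Bub1 comes down reproducibly with Flag-Plk1 and not with the vector control, record that it associates with Plk1 in arrested HeLa cells and proceed with the project.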